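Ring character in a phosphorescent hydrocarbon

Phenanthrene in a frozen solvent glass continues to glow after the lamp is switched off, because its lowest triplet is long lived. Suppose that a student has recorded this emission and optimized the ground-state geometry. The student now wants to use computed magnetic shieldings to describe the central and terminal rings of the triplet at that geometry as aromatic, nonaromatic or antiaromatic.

The choice of wavefunction matters most. The convenient option is UB3LYP with gauge-including atomic orbitals (GIAO), but in small acene triplets it gives NICS(1)zz values roughly 10–30 ppm more positive than full π-space CASSCF, which includes nondynamic correlation. A strongly antiaromatic ring keeps its label, whereas a nonaromatic ring may acquire a false one. An ⟨S²⟩ near 2 offers no protection.

1. Run CASSCF-GIAO, available in Dalton, with orbitals optimized for the triplet. Make the whole valence π system active. Here that means fourteen electrons in fourteen orbitals, which is feasible with 6-311G(d).
2. Confirm the state from its symmetry and dominant configurations, because CASSCF can put states in the wrong order.
3. Place a probe 1 Å above each ring center, with z perpendicular to the ring, and calculate NICS(1)zz = −σzz from the orbital contribution alone.
4. Read clearly negative values as aromatic, clearly positive values as antiaromatic, and values within a few ppm of zero as nonaromatic. Ground-state benzene lies near −27 ppm.
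5. If CASSCF costs too much, run UB3LYP and UHF with identical geometry and basis. UHF usually errs toward aromaticity. Accept shared labels, and report modest values of opposite sign together as probably nonaromatic. The two values are not strict bounds.
6. Check that isotropic NICS(0) and NICS(1) are also near zero for any ring called nonaromatic. Avoid NICS(0)zz, which can stay strongly positive. If doubt remains, map the isotropic shielding. Strong antiaromaticity gives a deshielded interior, with bond shielding weakened and displaced outward.

Evidence for the bias is narrow and concerns linear acenes at unrelaxed geometries. Phenanthrene is angular, so compare the methods directly and do not subtract a fixed correction. The resulting labels belong to the triplet alone, since excited singlets can behave quite differently.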